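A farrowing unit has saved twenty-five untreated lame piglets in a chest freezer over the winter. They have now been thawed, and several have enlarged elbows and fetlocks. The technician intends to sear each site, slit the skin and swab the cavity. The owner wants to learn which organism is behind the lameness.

The blade will cross thawed skin, whose folds shelter bacteria from brief heat. Each culture therefore equals joint organisms plus surviving skin organisms.

To shrink the second term, apply 70% alcohol, let it evaporate, move the supplies away, then flame for 2–4 seconds. Expect roughly half as many mixed cultures, although support is thin, so count your own.

Since that term stays above zero, estimate it by first swabbing a normal-looking opposite joint identically. Such joints are sometimes infected, but organisms distinctly commoner in diseased joints are the credible causes.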